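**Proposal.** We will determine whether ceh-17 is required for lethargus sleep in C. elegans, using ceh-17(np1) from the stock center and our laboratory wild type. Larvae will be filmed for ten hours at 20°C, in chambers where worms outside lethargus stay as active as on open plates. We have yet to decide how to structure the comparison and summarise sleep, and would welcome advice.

**Review.** Most readers will worry that confinement induces sleep, but normal activity in your chambers answers that.

My concern is that a ready-made strain is being trusted to do only what its label says. Established lines have properties of their own, and a comparison without the right control assigns them to the intended manipulation. In flies, a stock used to switch on genes in glial cells can itself stall the removal of nerve-muscle junctions. Nobody knows why, but it makes blocking glia look more effective than it is.

Your strain is known to err in the opposite direction. It carries fln-2(ot611), and this or another background variant brings total quiescence close to normal. Outcrossed mutants sleep less, so using the stock as supplied could lead you to reject a correct hypothesis.

Please genotype fln-2 in the mutant, the control and the males used for crossing. Backcross to verified wild type, confirming retention of np1 and loss of ot611, and record all three lines under matched conditions. Alongside totals, model each sleep bout's duration against the preceding motion bout's, testing for an interaction with genotype and allowing for repeated bouts within animals. Wild type compensates for longer activity with longer sleep, and you should find this impaired in both mutant lines.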